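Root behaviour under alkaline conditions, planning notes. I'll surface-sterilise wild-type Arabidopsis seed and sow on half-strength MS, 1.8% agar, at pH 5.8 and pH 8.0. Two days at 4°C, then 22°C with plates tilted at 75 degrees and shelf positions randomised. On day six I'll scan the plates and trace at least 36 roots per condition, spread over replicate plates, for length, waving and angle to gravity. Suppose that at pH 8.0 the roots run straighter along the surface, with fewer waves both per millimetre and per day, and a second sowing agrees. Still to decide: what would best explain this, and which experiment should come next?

My first question is whether these roots are merely growing more slowly. An unchanged rhythm in a slower root would give more waves per millimetre, while an unchanged wavelength would give the same number. Since waves fall per millimetre as well as per day, slower elongation alone doesn't fit, and the bending itself has changed.

Waving on a tilted plate comes from gravity-driven steering and the tip's own oscillation, working against surface resistance. Could pH have changed the gel instead of the root? Agar hydrolyses when autoclaved in acid, but this is modest at pH 5.8, and both 1.8% gels should be firm. Any extra firmness at pH 8.0 would tend to favour waving. The alkaline surface would need to be substantially softer or more slippery, which seems less likely than a root response.

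Alkalinity also lowers iron and phosphate availability. That could contribute by day six, although seed reserves cushion it, and I'd expect marked stunting or pale seedlings if it dominated. A more immediate route is that bending requires auxin to create differences in wall pH and elongation across the root. High external pH opposes wall acidification and reduces proton-dependent auxin uptake. The protonated fraction of auxin falls from roughly 8% at pH 5.8 to below 0.1% at pH 8.0, although the root partly defends its wall pH.

My best explanation is therefore a real loss of waving through weaker auxin-dependent differential growth, although the tracings don't establish that mechanism. Next I'd transfer seedlings raised at pH 5.8 onto buffered plates at each pH, adjusted after autoclaving one agar batch, turn them 90 degrees, and follow bending, elongation and an auxin reporter such as R2D2 over several hours. That is too brief for much starvation to develop. Less bending per millimetre grown with weaker auxin asymmetry would point to gravity signalling or transport, while normal asymmetry would point to the growth response. Normal bending would send me towards touch responses and circumnutation.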